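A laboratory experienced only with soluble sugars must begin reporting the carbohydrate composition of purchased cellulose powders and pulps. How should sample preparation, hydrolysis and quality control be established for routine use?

Adopt a published two-stage sulfuric acid method, such as NREL/TP-510-42618 or, for pulps, ISO 21437, and validate it on a reference cellulose before reporting. The existing sugar analysis can probably stay, so most of the effort goes into achieving complete, reproducible hydrolysis.

1. Use fine powders as received, ball-mill and dry coarse or agglomerated ones, and fluff or finely shred air-dried pulps. Extract resinous pulps with acetone. Determine moisture at 105 °C on separate portions weighed at the same time.
2. Mix 300 mg with 3.00 mL of 72% acid at 30 °C for 60 minutes, stirring every 5 to 10 minutes. Unwetted lumps are a common cause of low results. Buy standardized acid and keep it tightly capped.
3. Add 84 mL of water and autoclave in sealed pressure tubes at 121 °C for 60 minutes. Include sugar recovery standards in 4% acid, at concentrations resembling the samples.
4. Cool and filter, weighing the washed, dried residue where lignin matters. Anion exchange with pulsed amperometric detection needs only dilution and is best for minor sugars. A lead-form column with RI detection suits major sugars, after calcium carbonate neutralization to pH 5 to 6.
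5. Correct each sugar for its recovery, multiply by 0.90 for hexoses or 0.88 for pentoses, and report against weighed dry mass, since normalizing to 100% hides losses. Report glucan rather than cellulose, since glucomannan also contributes glucose.
6. Run duplicates, a blank, an independent calibration check and a retained control cellulose in every batch. The control is essential because soluble standards cannot reveal incomplete dissolution.
7. Validate over at least five separate batches, establish quantification limits, and compare two or three materials with an experienced laboratory. Reasonable initial targets are glucan duplicates within two percentage points and total mass closure of 95 to 103%, including lignin and ash.

Chart the control and repeat any batch outside three standard deviations. White residue or elevated cellobiose indicates incomplete hydrolysis, whereas poor standard recovery with increased furfural indicates excessive heating.

Some coarse, agglomerated microcrystalline grades dissolve incompletely in an hour even when the control passes, and crystallinity is a poor guide to which. For each unfamiliar powder, compare the usual hour with four hours in 72% acid at room temperature. Higher glucose with steady xylose and mannose favors the longer swell, while falling xylose signals degradation. Four hours is only a starting point, so report any remaining shortfall and validate it separately before applying it to pulps.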